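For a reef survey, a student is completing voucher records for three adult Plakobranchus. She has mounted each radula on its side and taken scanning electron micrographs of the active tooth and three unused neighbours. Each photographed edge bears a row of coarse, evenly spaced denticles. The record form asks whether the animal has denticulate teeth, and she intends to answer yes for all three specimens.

**Question 1. When can a few neighbouring teeth give the wrong answer about a sacoglossan radula?**

They can mislead when they look smooth and the denticles being sought are fine. In Elysia, one radula can hold both states, with denticles on an old descending tooth and none on the active tooth. A small sample may then miss the denticles entirely. Before calling such an animal smooth, one examines both limbs by scanning electron microscopy and scores every accessible, fully formed tooth by position.

**Question 2. Does that risk affect this student's answer?**

It does not. Her Plakobranchus teeth show coarse, regular denticles, and she has already seen them in every specimen. The error comes from inferring absence from a few apparently smooth edges, and she is making no claim of absence. Clear denticles on any tooth establish that the animal produces them. Nothing in the descending limb could reverse that finding, so photographing the remaining teeth would use microscope time without changing what she puts on the form.

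**Question 3. How should she finish the records?**

She should proceed as she intended, with the images she already has.

1. She matches each set of micrographs to its voucher number.
2. She selects a sharp view of a clean, unbroken edge from each animal and includes a scale bar.
3. She notes that the teeth examined were the active tooth and the three adjacent ascending teeth.
4. She answers yes on each form and describes the edges as "denticulate, with coarse, regular denticles".
5. She files the images with the records and stores the labelled stubs.

The usual reading is correct here, and all three animals can be recorded as having denticulate teeth.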